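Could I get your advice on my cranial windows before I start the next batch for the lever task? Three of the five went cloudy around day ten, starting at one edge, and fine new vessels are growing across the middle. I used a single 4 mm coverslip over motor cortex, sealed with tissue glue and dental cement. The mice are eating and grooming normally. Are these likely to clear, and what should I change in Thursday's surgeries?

They probably won't clear. Clouding from one edge with fine new vessels is most likely dural thickening and tissue regrowth, encouraged by the gap under a single coverslip. Bone regrowth is next likeliest. Under the dissecting scope, soft tissue looks hazy and vascular, whereas bone is white with a sharper edge. Infection is less likely, but pus, swelling or weight loss needs your vet.

On Thursday, use a plug that fills the gap. Bond one or two 3 mm number 1 coverslips to a 4 or 5 mm one with UV optical adhesive, making and disinfecting them beforehand. Cut the craniotomy to fit snugly, so the plug rests lightly on the dura and the rim sits on bone. Hold it down while sealing to dry, scraped skull, and keep glue off the dura.

Drill in short bursts with cool saline, leave the dura intact, and wait for all bleeding to stop before closing. If your protocol allows, give dexamethasone at about 2 mg/kg before surgery, with analgesia agreed with your vet.

Give the cloudy three another week or two, checking for lifted cement where the haze began. If they stay opaque, they can still serve for piloting the lever task.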